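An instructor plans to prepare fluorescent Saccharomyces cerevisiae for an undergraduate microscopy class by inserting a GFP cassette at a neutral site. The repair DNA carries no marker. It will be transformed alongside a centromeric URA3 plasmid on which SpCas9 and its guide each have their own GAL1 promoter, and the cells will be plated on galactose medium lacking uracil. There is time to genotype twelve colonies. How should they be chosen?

Work out what a colony on this plate proves.

Growth without uracil requires the plasmid's marker. It requires neither Cas9 nor GFP.

The two GAL1 promoters are repeats, and recombination between them deletes the Cas9 cassette while sparing URA3. The plate therefore supports two populations, one with the nuclease and one without it.

Cells that have lost Cas9 form large colonies, and only about 5% of large colonies are edited. Among small colonies, a good guide gives up to 90%.

The expected yield is the number picked multiplied by the fraction edited. Twelve large colonies give 12 × 0.05, which is less than one clone. Twelve small ones give at best 12 × 0.9, or about eleven, although a poor guide can leave you with none.

Nothing in this argument depends on GFP affecting growth, and a clone with a harmless insertion grows normally after losing the plasmid. The instructor should therefore take twelve small colonies, run PCR across the insertion site, and sequence the positives before preparing class stocks.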